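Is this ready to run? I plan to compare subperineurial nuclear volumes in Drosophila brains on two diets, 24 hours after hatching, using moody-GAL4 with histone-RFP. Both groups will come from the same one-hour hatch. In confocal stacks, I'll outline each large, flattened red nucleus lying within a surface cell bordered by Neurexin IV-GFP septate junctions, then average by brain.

Unequal age is the obvious concern with nuclear size, but your shared hatching window covers that.

What caught my eye was a subtype measurement involving a single marker, since markers often extend to cells their names omit. CD4, for instance, is used to count T cells, yet in rat spleen it also stains most marginal zone B cells. At your stage, moody-GAL4 labels almost half of neuropil glia along with most subperineurial glia, so a knockdown or an average over all red nuclei would need a count of the labelled types.

That error requires the marker to decide which cells contribute. Yours must also belong to the surface sheet joined by septate junctions, which identifies subperineurial glia independently. Labelled cells down at the neuropil never enter your average. Run it as written, and report the volumes as subperineurial.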